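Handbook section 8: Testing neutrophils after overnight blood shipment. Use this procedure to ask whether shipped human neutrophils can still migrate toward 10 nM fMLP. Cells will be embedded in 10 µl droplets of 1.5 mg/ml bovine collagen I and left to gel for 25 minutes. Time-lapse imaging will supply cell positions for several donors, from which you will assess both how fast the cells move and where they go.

1. Split each preparation four ways, placing 10 nM fMLP in the medium (gradient), gel (reversed), both (uniform) or neither (baseline). Uniform droplets drift slightly outward, so relying on their subtraction could hide weak chemotaxis.

2. Film for 20 minutes immediately after adding medium, with identical frame intervals and analysis windows so that conditions are comparable. Calculate speed and outward velocity, the mean change in distance from the center per minute.

3. Compare uniform with baseline for speed, which is valid whatever causes the drift.

4. Judge direction against baseline and reversed droplets. An outward bias cannot produce inward movement, although reversal is less distinct with fMLP than with IL-8. This layout works, but has not been shown to beat subtraction for accuracy.

5. Record the uniform drift separately, because whether it is real chemotaxis remains open. If it is consistently negligible beside the gradient response, subtract it. Otherwise give gradient minus baseline, which may overestimate, and gradient minus uniform, which may underestimate.

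6. Accept chemotaxis when the gradient response clearly exceeds the drift at similar speeds. If the verdict depends on the control, require consistent inward movement in reversed droplets, and without it record "unresolved."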